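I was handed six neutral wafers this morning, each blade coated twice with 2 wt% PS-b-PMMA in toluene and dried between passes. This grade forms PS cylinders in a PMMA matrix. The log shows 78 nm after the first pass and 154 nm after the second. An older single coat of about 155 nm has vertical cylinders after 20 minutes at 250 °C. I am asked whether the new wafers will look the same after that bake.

I cannot promise that. The thickness nearly doubled, so the first coat probably survived. Once hot, each layer may form domains before chains mix across the boundary, and those domains would slow mixing further. These cylinders could end up horizontal even though the thick single coat is vertical.

What I most need is an annealed 78 nm film. If its cylinders lie flat, I will expect two horizontal layers that stay that way. If they stand, my working prediction is that they line up across the boundary and join. Either forecast needs checking, since the buried boundary is neither a substrate nor a free surface, and separate ordering is only an inference.

I will cleave one wafer and cast a fresh 154 nm single coat for comparison. Pieces of both get about 5, 60, 300 or 1200 seconds at 250 °C, then a quench below the glass transition. After infiltrating the PMMA with metal oxide and stripping the polymer, I will inspect the edges. A difference that remains at 1200 seconds would suggest trapping, even if I see no seam.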